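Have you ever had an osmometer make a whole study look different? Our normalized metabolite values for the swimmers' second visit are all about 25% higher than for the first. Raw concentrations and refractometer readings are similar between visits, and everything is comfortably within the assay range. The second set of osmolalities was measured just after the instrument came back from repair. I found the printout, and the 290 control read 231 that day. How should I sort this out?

Your osmometer explains it. A reading of 231 against 290 is about 20% low, and dividing by osmolalities that are 20% low raises normalized values by 25%. The likeliest cause is a calibration that was lost or skipped during the repair.

Recalibrate with fresh standards spanning your samples, then check the 290 control and a urine control near 800. If they still read low, check the sample volume and probe cleanliness, then call the engineer. Once it passes, remeasure the second visit's samples, thawed fully and well mixed, along with five to ten from the first visit to confirm comparability. The metabolite assays don't need repeating.

If there's no urine left, normalize both visits by specific gravity from your refractometer readings. Multiplying the affected osmolalities by 290/231, or 1.255, is fine for a provisional look, but one control can't show that the error was proportional across the range. If nobody has recalibrated yet, run several standards first to find out.

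Keep the printout with the original and corrected data, and warn anyone else who has used the instrument since the repair.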